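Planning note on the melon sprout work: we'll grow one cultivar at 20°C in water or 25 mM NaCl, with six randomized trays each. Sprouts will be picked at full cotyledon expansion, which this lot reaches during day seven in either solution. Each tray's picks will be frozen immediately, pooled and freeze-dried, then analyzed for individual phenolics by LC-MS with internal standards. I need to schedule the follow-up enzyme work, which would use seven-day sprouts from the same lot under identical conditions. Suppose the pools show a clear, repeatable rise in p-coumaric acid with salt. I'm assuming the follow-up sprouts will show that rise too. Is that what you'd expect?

Are the sprouts in the pools the same kind you will use later? The first set is chosen by stage and the second by age. That would worry me if salt delayed development, because phenolics change quickly in young seedlings. But this lot reaches full expansion during day seven in both solutions. Both rules should therefore collect much the same plants, with little room to exclude slow growers from one treatment.

Could the hour of picking matter? Phenolic metabolism can vary through the day. Still, nothing here suggests that the salt trays would be picked at systematically different times, so I consider that a small risk.

Could processing create the rise? Immediate freezing limits enzymatic change, and freeze-drying removes differences in water content. Retained salt would add a little dry mass, which would tend to shrink an increase. Salt can also affect ionization, but it mostly elutes well before p-coumaric acid in a usual reversed-phase run, and the internal standards help correct what remains. Pooling hides variation among sprouts, yet it leaves six independent trays per treatment.

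Does anything change before the follow-up? The lot, temperature and solutions all stay the same. You are also supposing a clear, repeatable effect, so a lucky first result is unlikely. The rise need not come with higher activity of any particular enzyme, since slower use or release from conjugates could also explain it. That is for the enzyme work to settle.

Yes, I would expect the follow-up sprouts to show the rise. I am fairly confident of the direction, though its size may vary. Schedule the work with seven-day sprouts as planned.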